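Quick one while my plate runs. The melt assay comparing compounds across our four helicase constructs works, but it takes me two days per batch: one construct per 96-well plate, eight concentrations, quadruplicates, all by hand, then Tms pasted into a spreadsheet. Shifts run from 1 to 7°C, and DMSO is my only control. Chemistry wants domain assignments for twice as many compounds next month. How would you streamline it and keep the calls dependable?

I'd drop to two concentrations in duplicate and put all four constructs on one plate. That takes each compound from 128 wells to 16, so four compounds and a detergent fit alongside four control wells per construct. Choose concentrations from your existing curves, perhaps 20 and 100 µM, and first check that this subset of your old data reproduces the assignments.

Use three DMSO wells and one positive control per construct. A confirmed earlier hit will do, or ADP with magnesium for constructs containing the motor core. For the detergent, run CHAPS at the compounds' concentrations, because nonspecific binding can also give a 1 to 2°C shift that disappears when a domain is removed. This varies between proteins, so check its direction and size on each construct. Check each additive once with dye but no protein on a separate plate.

Prepare one compound source plate at matched DMSO, dispense protein and dye master mixes with a multichannel, and have a script fit the exported curves against a plate map. If you have access to a 384-well instrument, the same layout takes nineteen compounds plus CHAPS.

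Call a shift when both replicates exceed three pooled DMSO standard deviations and about 1°C. Repeat shifts of 1 to 2°C on another day, reserving full titrations for ambiguous patterns.

Assign domains provisionally by which constructs respond, because shift sizes aren't comparable between proteins and a missing shift doesn't exclude binding. Mark patterns matching CHAPS as unresolved, even if they repeat. Confirm saturable binding with plausible stoichiometry for one representative per chemical series by SPR or ITC before chemistry commits to it.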